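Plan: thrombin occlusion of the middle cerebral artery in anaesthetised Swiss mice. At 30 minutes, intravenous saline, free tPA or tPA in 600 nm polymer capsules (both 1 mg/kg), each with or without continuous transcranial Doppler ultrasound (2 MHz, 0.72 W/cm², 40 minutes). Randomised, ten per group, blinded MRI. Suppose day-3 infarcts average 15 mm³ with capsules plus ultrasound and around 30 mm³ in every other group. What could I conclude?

Thrombin produces a fibrin-rich clot, which tPA dissolves by activating plasminogen. Free tPA is cleared within minutes, and 1 mg/kg is about a tenth of the usual effective mouse dose, so its failure here is unsurprising. Capsules are meant to protect the enzyme in the circulation and release it where ultrasound is applied, making a small dose effective at the clot.

Could the ultrasound itself damage the blood–brain barrier or alter infarct size? At 2 MHz and this diagnostic-level intensity, without injected microbubbles, substantial injury is unlikely. More decisively, the saline and free-tPA groups receive the same exposure, and their infarcts are about 30 mm³ with or without it. Ultrasound alone therefore has no evident effect on this outcome. Any added injury would also tend to enlarge infarcts, so it could not explain the smaller ones in the capsule group.

I could conclude that encapsulated tPA plus ultrasound roughly halves day-3 infarct volume in this model, at a dose where free tPA gives no detectable benefit. Both components are needed, since capsules alone do nothing measurable, and ordinary ultrasound enhancement of free tPA does not account for the effect. This is the pattern expected from ultrasound-triggered release followed by earlier reperfusion.

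I'll test the formulation-by-ultrasound interaction and report the roughly 15 mm³ reduction with its confidence interval. With randomisation, blinded MRI and ten mice per group, it should be convincing at ordinary levels of scatter.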